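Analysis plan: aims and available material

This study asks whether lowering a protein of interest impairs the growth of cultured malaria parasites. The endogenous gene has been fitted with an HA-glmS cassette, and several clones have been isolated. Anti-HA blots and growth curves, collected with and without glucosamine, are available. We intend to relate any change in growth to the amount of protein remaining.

The unmodified parent will be our reference, because insertion alone may shift expression and anti-HA cannot measure the parent. We will assess growth and protein abundance in stage-matched parent and clones, each with and without glucosamine, quantifying protein by targeted mass spectrometry.

We will report B (untreated tagged / untreated parent), r (treated tagged / untreated tagged) and the residual relative to wild type, W = B × r, with confidence intervals. If W is near one, normal growth will be considered uninformative, however far the HA signal falls, and we will pursue stronger depletion.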